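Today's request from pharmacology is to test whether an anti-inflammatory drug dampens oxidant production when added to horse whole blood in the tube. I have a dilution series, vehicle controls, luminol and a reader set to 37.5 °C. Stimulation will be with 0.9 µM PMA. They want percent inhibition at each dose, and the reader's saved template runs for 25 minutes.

That template has to change. It suits mammals that peak at 10–15 minutes, but equine blood treated this way probably crests around 50–60. If I stop during the climb, a drug that only delays the burst will appear to shrink it. I'll measure every 5 minutes for at least 90 minutes. Since that timing is only a starting estimate, I'll first check that both vehicle and drug curves turn down, extending the run if necessary. Then I'll calculate inhibition as 100 × (1 − treated peak/vehicle peak).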